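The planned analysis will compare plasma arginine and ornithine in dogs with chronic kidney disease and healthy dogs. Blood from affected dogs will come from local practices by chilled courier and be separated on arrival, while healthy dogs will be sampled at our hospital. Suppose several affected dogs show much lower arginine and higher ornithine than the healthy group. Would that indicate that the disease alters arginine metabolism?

In mice, some blood samples kept on ice for about two hours show very low arginine and high ornithine, probably because of the hold. For dogs this is a risk to check before blaming disease. We will split EDTA draws from several dogs per group, spinning half immediately and half after the longest chilled transit. Each plasma will be quick-frozen on separation and stored at −80°C, and all will be assayed together. We will accept couriered samples only if every pair's shift is small beside the group difference sought. Otherwise, we will collect again with immediate separation and freezing.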